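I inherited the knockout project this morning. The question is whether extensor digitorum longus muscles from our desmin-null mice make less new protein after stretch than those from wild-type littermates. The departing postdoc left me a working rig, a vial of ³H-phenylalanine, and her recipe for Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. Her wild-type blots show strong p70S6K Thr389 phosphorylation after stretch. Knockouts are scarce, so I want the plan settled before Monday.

Keeping her recipe is tempting, but those bands only establish signaling. That buffer can leave synthesis apparently unchanged even when stretch switches mTOR on. If my wild types stay flat, I cannot detect a knockout defect.

I'll order high-glucose DMEM and use it from preincubation through labeling, for the blots too. Just adding leucine would be guessing, since the ingredient that matters is unknown.

The support for switching is limited, so before spending any knockouts I'll compare stretched and resting wild-type muscles in DMEM. I'll proceed once incorporation itself goes up.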